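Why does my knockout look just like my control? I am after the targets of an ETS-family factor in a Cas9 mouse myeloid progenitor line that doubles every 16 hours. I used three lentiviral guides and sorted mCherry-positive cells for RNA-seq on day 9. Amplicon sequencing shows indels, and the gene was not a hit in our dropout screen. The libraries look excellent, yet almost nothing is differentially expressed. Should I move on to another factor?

Flat profiles like yours can arise when cells respond around days 3–5 and the signal fades by about day 7. Your mCherry gate collects both null and still-functional cells, so the latter may have taken over, or the nulls may have adjusted. Indels and a negative dropout screen exclude neither possibility. Keep the factor and regard day 9 as unresolved. Transduce again and sort on day 4 (day 2 for essential genes), with same-day controls. Findings elsewhere are inconsistent, so add days 3, 5 and 7 to check whether a signature shared by your guides appears and then fades.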